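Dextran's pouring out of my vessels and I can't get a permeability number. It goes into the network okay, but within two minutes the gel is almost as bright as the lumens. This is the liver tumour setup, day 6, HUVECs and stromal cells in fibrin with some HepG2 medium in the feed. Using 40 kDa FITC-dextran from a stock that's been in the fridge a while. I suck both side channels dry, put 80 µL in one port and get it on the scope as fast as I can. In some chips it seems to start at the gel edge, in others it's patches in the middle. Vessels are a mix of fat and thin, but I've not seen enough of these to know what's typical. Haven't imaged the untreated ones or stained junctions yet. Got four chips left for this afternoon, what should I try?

Most likely your loading is damaging the vessels, since draining and then filling one port gives a pressure surge.

1. Keep the channels wet. Focus first, then add warm dextran on the stage with only a 10 µL excess on one side. Image every 15 seconds.
2. Make fresh dextran, preferably 70 kDa, since old stock can contain free dye.
3. Run an untreated chip first, then a treated one, before using the last two.

If both hold, it was loading or dye. A front from the edge suggests detached or unsealed gel, so measure centrally and line the side channels with HUVECs next time. If only treated gels have pulled away, too much tumour medium may be responsible, so lower the HepG2 fraction next round, trying one-third or less. Central patches only in treated chips suggest real HepG2-induced leak, so use the earliest linear frames. If both still leak, fix the last two for VE-cadherin staining.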